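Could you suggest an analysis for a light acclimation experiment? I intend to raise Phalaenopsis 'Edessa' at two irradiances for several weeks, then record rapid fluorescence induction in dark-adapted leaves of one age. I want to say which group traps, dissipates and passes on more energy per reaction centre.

Plan two analyses. Standard fluxes ignore excitation sharing between photosystem II units, which is estimated to be greater in low light. Correcting for it can erase significance or flip differences, without guaranteeing better accuracy.

Take each curve's readings at 50, 100 and 300 µs, 2 ms (FJ) and maximum (Fm). Compute W = (F100−F50)/(FJ−F50), WE = 1−[(FJ−F300)/(FJ−F50)]^(1/5) and VJ = (FJ−F50)/(Fm−F50), giving C = (WE−W)/[VJ×W×(1−WE)].

Test the fluxes with and without each curve's own multiplier, 1 + C. If the groups' multipliers or the test outcomes differ, report both analyses, trust what agrees, and call the rest model-dependent.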